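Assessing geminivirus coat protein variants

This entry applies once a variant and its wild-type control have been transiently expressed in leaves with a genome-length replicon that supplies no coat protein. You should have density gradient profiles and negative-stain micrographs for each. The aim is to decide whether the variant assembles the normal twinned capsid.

1. Inspect junctions even when banding is normal. Interface-defective proteins can form abundant doubles, two neighbouring isometric shells with wild-type density.
2. Define categories on control images and score blind, to limit bias.
3. Count only pairs with a straight, edge-to-edge junction as geminate (G), because this marks fusion. Log rounded doubles (D), singles (I) and unclear particles separately.
4. Compare G/(G + D + I) and G/(G + D) with wild type, since pooling pairs can hide complete failure.
5. Have someone rescore the images, as this scheme is unvalidated.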